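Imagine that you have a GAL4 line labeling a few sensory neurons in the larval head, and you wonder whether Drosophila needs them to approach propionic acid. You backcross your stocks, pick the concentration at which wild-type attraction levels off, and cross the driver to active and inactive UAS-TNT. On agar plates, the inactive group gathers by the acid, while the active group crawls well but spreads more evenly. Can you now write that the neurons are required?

You cannot yet, because the active TNT strain can apparently lose attraction with no driver at all. Your comparison adds any such loss to the effect of silencing. Leaky expression and the insertion site are possible causes, though neither is proven. Notice how little your precautions help. Inactive TNT cannot imitate a leak of active protein, backcrossing carries the insertion along, and a larva can crawl perfectly while smelling badly. Even a dose that saturates the wild type may be inadequate for this strain.

So begin with four genotypes. Keep your two, and add each TNT line crossed to the background strain without a driver.

Next comes the step that matters most. Pilot the three controls at several concentrations, and take the lowest at which all are robustly and similarly attracted. For propionic acid, 5% is a starting point to verify. Fix the dose before you test silenced larvae. The evidence for this artifact rests on one odorant and assay, and it has no established general size, so your pilot is how you learn about your stocks.

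Now run all four genotypes together, with about 20 plates of 50 larvae apiece. Score each plate as (O − S)/(O + S), where O and S are the counts in the odor and solvent zones.

Fit a two-way ANOVA on driver presence and TNT form. In post-hoc tests, silenced larvae must differ both from driver with inactive TNT and from active TNT alone. Report (driver with active − driver with inactive) − (active alone − inactive alone), with its confidence interval. If active TNT costs just as much attraction without the driver, you have shown no role for the neurons.

Finally, check that an unrelated driver with active TNT leaves attraction intact, and seek confirmation without TNT, perhaps from a receptor mutant. Claim only the concentration you tested, since equally attractive doses can use different pathways.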